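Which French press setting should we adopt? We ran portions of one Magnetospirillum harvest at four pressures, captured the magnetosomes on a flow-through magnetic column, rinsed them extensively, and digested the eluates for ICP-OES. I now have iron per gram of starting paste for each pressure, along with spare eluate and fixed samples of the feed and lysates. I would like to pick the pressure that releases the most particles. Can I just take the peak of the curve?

Best answer: First find out how many cells survived each pressure, because the peak may mark a setting that breaks them poorly. An intact cell is magnetic, so your column can retain it. Repeated magnetic rinses, and even a 60% sucrose cushion, may fail to remove it. Only about 25–45% of its iron may be magnetite. Broken cells lose the remainder in the rinses, while survivors deliver everything to the ICP.

1. Stain the feed and each lysate with a permeant DNA dye and count cells by microscopy or flow cytometry. After allowing for dilution, the lysate count divided by the feed count is the unlysed fraction, u.

2. For each pressure, calculate measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Here f is magnetite's share of cellular iron, which depends on growth conditions, and k is whole-cell recovery relative to free magnetosomes. Unless you have measured them, let f span 0.25–0.45 and k span 0–1.

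3. Give no credit for differences inside that range. At equal recovery, 90% lysis inflates the result by roughly 25–45%, whereas 99% lysis adds only 2–4%.

4. Search many low-magnification electron microscopy fields from each eluate. If you find cells, press and purify again before measuring iron. Cold, pulsed sonication is an alternative when complete release matters more than preserving chains.

5. Thoroughly disrupt and rewash one aliquot, and only rewash a second. Extra iron loss from the first, together with the disappearance of cells, points to carryover.

That last check matters because the evidence for this bias is only suggestive, and the equation is a mass balance that has not been validated as a correction. Once breakage is nearly complete and the eluates contain no cells, ICP iron is a reasonable basis for your choice.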